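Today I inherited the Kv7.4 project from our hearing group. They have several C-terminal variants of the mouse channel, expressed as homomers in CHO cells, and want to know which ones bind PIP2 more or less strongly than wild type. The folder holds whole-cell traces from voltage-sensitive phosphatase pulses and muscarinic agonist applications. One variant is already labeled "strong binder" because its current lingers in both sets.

I can't keep that label yet. Lingering might mean that PIP2 both leaves and arrives slowly, which would affect both experiments even if the variant needed more lipid.

I need to know how far resting PIP2 falls short of supporting its full current. I'll transfect equal channel DNA with or without the lipid kinase PIP5K, find a saturating voltage and measure current per picofarad. My index will be the mean with kinase over the mean without. The reference must be wild-type Kv7.4 homomers, since subunit composition itself changes this ratio.

If the variant starts low, gains more and reaches wild-type density, with normal surface expression, I'll relabel it as having lower apparent affinity. If it starts healthy and gains less, the label becomes plausible. Partial rescue goes on an unresolved list. Decay and recovery half-times get their own table, with no binding constant calculated from them.

I know of this reversal only at one residue in heteromers, so Kv7.4 may differ. Excised patches exposed to graded diC8-PIP2 will be my check.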